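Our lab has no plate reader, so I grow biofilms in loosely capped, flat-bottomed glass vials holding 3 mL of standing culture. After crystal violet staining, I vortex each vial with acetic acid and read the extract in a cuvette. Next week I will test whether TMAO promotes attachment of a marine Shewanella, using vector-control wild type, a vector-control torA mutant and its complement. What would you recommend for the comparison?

Before any vial meets acid or the vortex, photograph it sideways and from underneath, and score the collar at the liquid surface apart from the film on the floor. Standing vials develop oxygen gradients just as wells do. TMAO may add biofilm chiefly at depth, and a collar enlarged by the vector could swamp that gain in your cuvette.

Add wild type and mutant lacking plasmid, and give all five strains both treatments. This tests torA without the vector and tells you whether plasmid carriage or selection alters attachment in your isolate.

Specify the floor response as your main endpoint. If collars are light and comparable, your existing extraction is sufficient. If they are thick or differ by strain, measure background-corrected floor staining in images taken under fixed lighting.

You could instead dissolve the floor first in just enough 30% acetic acid to cover it, then extract the wall. That is untried, so confirm that the floor clears, the collar remains, and the volume-corrected amounts sum to those from whole vials.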